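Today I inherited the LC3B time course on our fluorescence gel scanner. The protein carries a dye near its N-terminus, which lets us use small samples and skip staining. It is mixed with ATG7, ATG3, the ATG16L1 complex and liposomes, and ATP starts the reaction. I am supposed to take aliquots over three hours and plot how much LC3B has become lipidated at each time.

Most people would quench each aliquot in SDS and plot the lower band's share of the fluorescence. But the dye also reports AMPylated LC3B, the soluble intermediate from ATG7, which can land where LC3B-II does. A more sensitive detector won't tell them apart. Nor can I subtract one baseline, since the intermediate may accumulate and then be consumed.

So I'll spin each aliquot first, at around 180,000 × g for half an hour, take off all the liquid and make both fractions up to identical volumes. With equal loading and an unsaturated scan, each point becomes 100 × lower pellet band / all LC3B fluorescence across the pair of lanes. The reaction can continue during the spin, so I'll space the points widely and record when the fractions were separated.

I want a parallel series without ATG3, which still permits AMPylation. The usual minus-ATP tube loses both species. A liposome-free tube will reveal sticking.

The overlap was seen with TECPR1, and I don't know its size with our ligase. If the lower supernatant band stays negligible throughout, I can return to direct quenching.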